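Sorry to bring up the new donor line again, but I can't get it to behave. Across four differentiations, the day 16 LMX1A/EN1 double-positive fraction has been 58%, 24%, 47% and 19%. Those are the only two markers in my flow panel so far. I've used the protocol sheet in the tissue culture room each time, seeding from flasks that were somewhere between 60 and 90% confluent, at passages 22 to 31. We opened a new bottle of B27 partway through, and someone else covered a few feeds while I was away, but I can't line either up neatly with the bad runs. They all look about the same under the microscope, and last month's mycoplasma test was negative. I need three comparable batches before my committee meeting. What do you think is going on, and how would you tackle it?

My best bet is the state of the starting cells. Flasks at 60 and 90% confluence can differ in survival and WNT response, and if the standard CHIR dose is marginal for this donor, that could produce your swings. Reaching 58% shows the line can do it.

Thaw one early-passage vial, expand it and freeze a bank. Start every run two passages after thawing, at 70 to 80% confluence, with counted cells, and photograph the next day's coverage. Use one B27 lot, single-use CHIR aliquots and fixed feeding times, although I suspect these less.

Next, run one plate with your usual CHIR dose and 0.2 µM either side, at two seeding densities. Add FOXA2 and OTX2, by staining if easier. High OTX2 with low EN1 usually means too rostral, so raise CHIR. Loss of OTX2 means too caudal, so lower it. Low FOXA2 calls for more SHH agonist. If the sheet stops that agonist after about a week, also try a few wells with purmorphamine through day 16, since early withdrawal may limit EN1 despite good FOXA2. You can get a clue today from your old flow files: losing EN1 while retaining LMX1A suggests rostral drift. Check that the gates were consistent too.

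Then run the best condition three times, staggered by a week, freezing progenitors and staining fixed samples together. Allow about two months overall. Send the bank for copy number testing now, including 20q11.21, and switch to another clone if it is abnormal or the swings persist.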